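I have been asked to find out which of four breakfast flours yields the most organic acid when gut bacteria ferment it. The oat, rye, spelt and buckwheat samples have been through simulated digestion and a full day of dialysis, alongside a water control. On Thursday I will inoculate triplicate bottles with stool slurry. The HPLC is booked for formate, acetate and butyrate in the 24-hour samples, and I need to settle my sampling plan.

Sample every bottle immediately after inoculation, then promptly spin and freeze the supernatant. I need these baselines because food acids can survive extensive dialysis, and the water control cannot reveal them. Formate could finish above the control after starting high and falling. For each acid, I will subtract each bottle's starting concentration from its final one, then subtract the control's change. That gives the flour's effect on net production. Evidence for such carryover is limited, so I will measure it in all four flours without letting one stand in for another.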